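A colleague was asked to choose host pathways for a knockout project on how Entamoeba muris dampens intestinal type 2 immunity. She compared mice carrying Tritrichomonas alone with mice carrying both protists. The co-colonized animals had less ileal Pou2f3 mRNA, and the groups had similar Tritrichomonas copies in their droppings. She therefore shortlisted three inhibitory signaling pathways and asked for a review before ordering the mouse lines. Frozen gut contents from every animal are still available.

Hold the order until Tritrichomonas has been measured in the cecal contents. Fecal copies can stay level while the cecal population shrinks, and tuft transcripts follow the cecal population. Run ribosomal DNA qPCR on those samples, then fit Pou2f3 against cecal copies, group and sex. If co-colonized mice simply sit lower on a shared line, burden could explain the effect, leaving little basis for the knockouts. A gap at comparable burdens would justify seeking another mechanism. Neither erratic ileal qPCR nor cecal succinate, which can remain high, can settle this. The relationship is correlational.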